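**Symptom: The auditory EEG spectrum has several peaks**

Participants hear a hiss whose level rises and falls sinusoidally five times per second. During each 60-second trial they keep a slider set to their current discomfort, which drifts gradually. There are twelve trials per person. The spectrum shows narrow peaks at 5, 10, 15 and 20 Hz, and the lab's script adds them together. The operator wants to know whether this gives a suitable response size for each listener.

**Explanation:** A repeating brain response that is not a perfect sine wave appears at the stimulus frequency and its whole multiples, as does anything else that repeats in step with it. Adding the peaks makes sense when they share a sensory origin.

That assumption can fail near 0.1 Hz, where people rating continuously follow every rise and fall. The task can then add harmonics, and you would use the fundamental alone unless they persisted without rating.

Here a cycle lasts a fifth of a second. The slider follows a gradual drift in discomfort and is not synchronized with individual cycles, so it will not build peaks at multiples of 5 Hz. The script's approach is appropriate.

**Action:** Sum the harmonics as usual.

1. Apply your normal artifact rejection and reference, and use a frontocentral electrode cluster chosen in advance.
2. Cut trials to whole cycles, starting at the same stimulus phase. Sixty seconds holds 300 cycles and gives bins 1/60 Hz apart.
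3. Average each person's trials in the time domain, Fourier transform, and average the amplitude spectra over the cluster.
4. Define the background at each harmonic as ten bins on either side, skipping the immediately adjacent bins.
5. Select harmonics from the group spectrum by a fixed rule, such as keeping consecutive peaks more than 1.64 background standard deviations above the background mean. Exclude the mains frequency.
6. Subtract the background mean from each selected amplitude. Add the corrected values, including the fundamental, using the same frequencies for everyone.

If all four peaks qualify, report A(5) + A(10) + A(15) + A(20) in microvolts, where A is corrected amplitude. Do not filter out the brief responses to each cycle, since at this rate they make up the signal you want.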